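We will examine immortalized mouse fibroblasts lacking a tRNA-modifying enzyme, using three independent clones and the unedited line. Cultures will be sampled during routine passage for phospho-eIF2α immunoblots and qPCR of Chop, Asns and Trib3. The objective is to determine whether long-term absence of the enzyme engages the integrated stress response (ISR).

Negative blots and qPCR will not be treated as excluding activation. In human K562 cells without IGHMBP2, such markers miss a small elevation in ATF4 translation readouts. That pattern is not established in these fibroblasts, so we will check for it.

Each line will carry mApple controlled by ATF4's upstream open reading frames, plus independently expressed EGFP, introduced at under 50% transduction and sorted alike. After confirming thapsigargin induction, we will expose all lines to DMSO or 500 nM ISRIB, an ISR inhibitor, for 24 hours. Flow runs on four days will each collect at least 4,500 cells per sample.

The endpoint is median mApple/EGFP divided by that day's unedited DMSO value. We will test genotype-by-treatment interaction on its logarithm and compare enzyme-TagBFP rescue against TagBFP alone. An EGFP-only difference will require a control with the upstream frames mutated.

Agreement within daily variation will mean no detectable activation. An excess significantly reduced by both inhibitor and rescue will be called consistent with a mild ISR. Otherwise, we will present ratios without assigning a pathway.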